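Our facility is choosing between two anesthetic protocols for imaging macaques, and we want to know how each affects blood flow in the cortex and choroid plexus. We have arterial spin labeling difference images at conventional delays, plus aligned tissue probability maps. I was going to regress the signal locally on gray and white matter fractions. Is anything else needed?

Yes, make cerebrospinal fluid (CSF) a third predictor. Label collects there even at conventional delays, and leaving it out overstates signal by approximately 10% in cortex and 30% in plexus. Those are tentative human figures, so compare both fits in your monkeys.

Within each 5×5 neighborhood, regress the difference signal on all three fractions with no intercept, and quantify flow from the gray matter weight, checking that your plexus is labeled gray. The CSF weight picks up arterial blood as well, so it cannot tell you about blood–CSF exchange.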